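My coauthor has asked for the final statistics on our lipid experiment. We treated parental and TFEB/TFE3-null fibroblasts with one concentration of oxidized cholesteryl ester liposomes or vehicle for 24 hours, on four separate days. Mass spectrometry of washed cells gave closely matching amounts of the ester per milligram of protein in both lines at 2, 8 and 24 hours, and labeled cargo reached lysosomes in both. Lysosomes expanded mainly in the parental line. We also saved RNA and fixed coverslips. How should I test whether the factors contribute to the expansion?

Your existing comparison is the right one. Giving two lines the same dose becomes misleading when the knockout takes in less, because missing cargo then looks like a missing response. Findings on that deficit vary among laboratories, so it needs checking in each pair of lines. Your mass spectrometry has done this. The loads agree early and late, and the cargo reaches lysosomes, so proceed with the standard analysis.

1. Segment lysosomes using the same rules for every image, with sample identities hidden. Exclude poor images by criteria that do not depend on genotype or treatment.
2. Calculate mean lysosome area for each cell, then average the cells for each condition on each day. The four days are your independent replicates.
3. Fit area = day + genotype + treatment + genotype × treatment. Inspect the residuals, and use log area if the spread grows with the mean.
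4. Report the interaction and its confidence interval. This is the central result, and it equals (parental lipid − parental vehicle) − (null lipid − null vehicle). Significance in one line and its absence in the other would not by itself establish a difference.
5. Plot all four conditions with each day's values visible. Readers should be able to see whether the null cells started with large lysosomes and had little room to expand.
6. Stain the saved coverslips for nuclear TFEB and TFE3, and measure targets such as Gpnmb and Ctsd in the RNA. Activation in parental cells strengthens a claim that the factors mediate the response, while its absence weakens that claim.
7. Confirm the phenotype with rescue or an independent clone, as you would for any knockout.

If the interaction shows a clearly smaller expansion in null cells and the controls agree, you can report that the factors contribute after uptake. Place the mass spectrometry beside the imaging results in the figure.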